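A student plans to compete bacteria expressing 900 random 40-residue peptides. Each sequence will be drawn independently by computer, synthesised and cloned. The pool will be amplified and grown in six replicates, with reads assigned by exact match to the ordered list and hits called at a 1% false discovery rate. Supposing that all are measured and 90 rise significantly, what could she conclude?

Model answer: Chance hits from multiple testing are already limited by the false discovery control. The design does resemble those in which shared descent makes one observation look like many. For that to happen, relatives must enter the table as separate entries. When every observed sequence is counted, mutants of one insert can do so, skewing the rate and tightening its interval unless they are clustered into families.

Here only the 900 listed sequences can be counted. They were drawn independently and are far too long to be near matches by chance. Mutant sequences fail the exact match and add no entries.

She can therefore count each peptide once and use an ordinary binomial interval. About 10% of such peptides rise detectably under these conditions, with a 95% interval of roughly 8% to 12%. Rising means that their carriers outgrew the pool's average.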